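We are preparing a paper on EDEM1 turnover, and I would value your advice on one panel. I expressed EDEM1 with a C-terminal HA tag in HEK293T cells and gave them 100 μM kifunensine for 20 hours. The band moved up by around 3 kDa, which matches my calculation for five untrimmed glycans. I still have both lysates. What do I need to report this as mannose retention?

You need a digest, because the matching size cannot identify the cause. EDEM1 loses its signal sequence slowly, and keeping it would add a similar 2–4 kDa. Limited evidence indicates that EDEM1 stays shifted after prolonged kifunensine even without its N-glycans.

Denature both lysates and run each with and without PNGase F on one gel, with the digests adjacent. Confirm complete digestion. The glycan contribution is roughly the original gap minus the remaining gap. If any gap remains, report that mannose alone cannot explain it, and present delayed cleavage as a hypothesis.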